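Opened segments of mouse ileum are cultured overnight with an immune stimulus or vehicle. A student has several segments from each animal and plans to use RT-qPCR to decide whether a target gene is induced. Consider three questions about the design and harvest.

1. Why might extracting just the segment mislead?

Villi detach during culture and may take the entire detectable response with them. The wall still gives normal-looking reference values.

2. What should the student collect?

The student should centrifuge the chilled medium plus tissue and well rinses, having confirmed microscopically in a pilot that this recovers villi. The pellet is lysed immediately, and pellet and wall are assayed separately, since either could respond.

3. Which segments make a fair pair?

They share a mouse and Peyer's patch status, because patch-bearing segments can yield more responsive villi.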